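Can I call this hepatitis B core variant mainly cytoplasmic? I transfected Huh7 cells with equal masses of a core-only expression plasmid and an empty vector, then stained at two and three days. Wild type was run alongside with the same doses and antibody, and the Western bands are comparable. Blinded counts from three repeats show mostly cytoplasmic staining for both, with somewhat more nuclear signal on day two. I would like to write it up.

Yes. A 1:1 mix would deserve another look if the second plasmid expressed polymerase, which can hide nuclear accumulation by retaining core in the cytoplasm. In those experiments, you start below one part polymerase plasmid to five parts core. Your second plasmid is empty vector, so that limit does not apply. You also have a properly matched wild type and similar protein levels, and some early nuclear signal is normal. Report the variant as mainly cytoplasmic and similar to wild type, giving your counts, DNA dose, antibody and both time points.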